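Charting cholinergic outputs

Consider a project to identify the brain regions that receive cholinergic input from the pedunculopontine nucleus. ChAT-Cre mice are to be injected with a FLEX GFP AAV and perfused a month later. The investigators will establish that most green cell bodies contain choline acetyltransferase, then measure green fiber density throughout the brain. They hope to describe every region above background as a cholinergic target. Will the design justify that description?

It will not do so alone, because it identifies cell bodies and draws a conclusion about axons. Cre-dependent vectors, including FLEX designs, can label unintended cells, and a few such neurons could supply much of the label in a sparse field. In SERT-Cre mice given lox-stop-lox vectors in the raphe, some long axons lack serotonergic staining despite a largely specific injection, probably partly because of expression without Cre. For a different line and vector this is a risk to check, and no error rate can be borrowed from the raphe.

1. Use GFP to list candidate fields, then co-stain every one for GFP and a marker of cholinergic axons, such as the vesicular acetylcholine transporter. This is the essential addition. Work out antibody conditions on tissue with known cholinergic innervation.
2. Collect confocal stacks with a 63×/1.4 objective and a pinhole of one Airy unit. Accept a fiber only if the marker stays with it through successive planes, since two crossing axons can overlap at a single point.
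3. Check that nearby cholinergic axons stain at the same depth. Where they do not, a missing signal says little.
4. Report GFP-only fibers separately as unconfirmed.
5. Inject several Cre-negative mice alongside the experimental animals, using the same lot, dose, survival time and staining. Include fluorescent beads to verify placement, and examine the injection site, tracts and targets.
6. Read those controls by how far the label travels. Long green axons mean that leak can contaminate the regions they enter. If well-placed injections consistently give local label or none, leak is unlikely to affect distant fields, and marker-negative axons in the ChAT-Cre mice point to weak staining or off-target Cre.

The investigators should add these steps and reserve the description "cholinergic target" for regions in which the green axons themselves are confirmed.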